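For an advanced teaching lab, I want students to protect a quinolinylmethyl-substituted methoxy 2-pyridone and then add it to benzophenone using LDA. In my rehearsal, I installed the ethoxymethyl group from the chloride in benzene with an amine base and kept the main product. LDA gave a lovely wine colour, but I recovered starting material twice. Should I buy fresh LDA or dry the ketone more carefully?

Anion colour can appear with both N- and O-protected pyridones, even when only the O-isomer adds to ketones. Benzene probably steered your protection to nitrogen, so check that before replacing reagents. An ethoxymethyl linking carbon at 71–78 ppm, instead of about 91 ppm, points to the wrong isomer. If so, start again with diisopropylethylamine in DMF and purify the O-ether. Avoid silver carbonate, which can give exclusively N-alkylation here. This pattern is thinly documented, so rehearse both steps, and supply students with protected material because the chloride is a volatile carcinogen.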